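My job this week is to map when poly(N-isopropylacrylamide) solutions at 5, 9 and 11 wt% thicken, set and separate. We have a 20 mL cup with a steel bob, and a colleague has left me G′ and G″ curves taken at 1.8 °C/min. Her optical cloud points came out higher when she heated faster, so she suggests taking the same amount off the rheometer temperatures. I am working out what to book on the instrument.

I can't borrow the optical correction, since the rheometer may err the other way. Displayed minus actual temperature is roughly rate × (sample lag − sensor lag). If the sensor were 40 seconds behind the liquid, her curves would sit 1.2 °C low, and subtracting would compound that. This explanation is only plausible, and experience elsewhere is mixed, so I'll put a thermocouple in the cup.

Most of my booking therefore goes to ramps at 0.2, 0.4, 1 and 1.8 °C/min for each concentration, at 5 rad/s. I'll reload every time because associations dissolve slowly, and keep only rates slow enough that the upturn stays put. After confirming it also holds across 1–30 rad/s, I'll enter it as a pre-gel boundary, perhaps a couple of degrees short of setting.

For setting itself, I need isothermal sweeps showing where tan δ loses its frequency dependence. Provided that precedes clouding, I'll plot [G″²/(G′T)]^(2/3) against 1/T in kelvin and extend the last straight section between gel and cloud points to zero. That intercept's reciprocal estimates the spinodal.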